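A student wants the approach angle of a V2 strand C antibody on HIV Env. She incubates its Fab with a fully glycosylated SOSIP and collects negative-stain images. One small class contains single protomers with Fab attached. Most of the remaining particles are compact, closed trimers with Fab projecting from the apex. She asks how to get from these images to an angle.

The closed trimers already carry Fab. When neighboring protomers conceal a V2 epitope, closed trimers stay bare, and removing the N156 glycan to favor an occluded-open state can help. Here the epitope is evidently accessible, so the existing construct suffices. Each image is a projection of the complex, and combining different views recovers its shape. She should therefore select the bound trimers, set aside the protomers, reconstruct without imposed symmetry, and fit closed Env and Fab models. With unit vectors f along the Fab and t along the trimer axis, the angle is arccos(f·t).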